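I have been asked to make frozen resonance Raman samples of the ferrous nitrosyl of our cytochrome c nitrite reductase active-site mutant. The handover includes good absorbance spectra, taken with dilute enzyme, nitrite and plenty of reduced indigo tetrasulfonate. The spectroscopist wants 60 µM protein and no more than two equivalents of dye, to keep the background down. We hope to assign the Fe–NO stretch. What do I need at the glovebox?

My first instinct is to mix as for the cuvette and freeze promptly, but that could leave half or more of the sites without NO. In the cuvette, spare reductant rebuilds the nitrosyl whenever NO escapes. Here, turnover will soon exhaust the dye, whichever spectrometer the sample is meant for. I need excess free NO to push dissociation backward, which could double or triple occupancy.

I also need time. Mutants can take over an hour, probably because reduction is pulled along by slow release of the proximal ligand.

I will mix 60 µM enzyme, 2 mM nitrite and 120 µM reduced dye in anaerobic 50 mM HEPES, pH 7. After 30 minutes, I will add the NO donor DEANO to 1.8 mM from a 20 mM anaerobic stock in NaOH, pH 11 or above. The samples then stay capped for an hour before anaerobic freezing.

These timings are only starting values, so I will rehearse the ratios with 10 µM enzyme and watch for the heme spectrum to level off. A parallel EPR spin count will check occupancy.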